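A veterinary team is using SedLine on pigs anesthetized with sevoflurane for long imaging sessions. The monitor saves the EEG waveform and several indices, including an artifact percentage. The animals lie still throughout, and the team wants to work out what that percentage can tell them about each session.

Deep anesthesia flattens cortical activity while background noise persists, so noise could dominate and trigger flags. This mechanism is untested, but SedLine sometimes flags heavy suppression in motionless dogs. Their average artifact at peak suppression can lie well above awake levels with sevoflurane, yet below them with isoflurane or propofol, for unknown reasons. Low artifact therefore cannot exclude heavy suppression.

Pigs may differ, so examine the waveform, suppression ratio and muscle activity before judging depth or deleting anything. Keep flat stretches with quiet muscles and acceptable impedance as probable suppression.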